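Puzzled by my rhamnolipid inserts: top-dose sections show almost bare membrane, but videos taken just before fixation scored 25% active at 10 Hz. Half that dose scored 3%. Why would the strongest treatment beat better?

It almost certainly doesn't beat better. Active area and frequency come from the same pixel fluctuations, so both can look convincing over destroyed tissue. With 3% activity at half the dose and almost bare membrane at the top, the 25% is probably a false signal. There are three explanations worth checking.

- Detached ciliated cells or debris may have been moving above the membrane. Look for drifting or spinning clumps, and film again after a gentle rinse next time.
- The software may be scoring vibration, lamp flicker or noise, especially if automatic gain or a relative threshold adjusts to an empty field. Vibration and flicker give a narrow peak synchronised across the image, while noise gives scattered pixels. Fix the gain, remove any disturbance and set an absolute amplitude threshold.
- Loosened epithelium may have been present during filming and lost in processing, although that fits poorly with the lower dose. If the videos show attached, beating patches, cut more section levels and use whole mount staining next time.

Start by watching the raw videos with the activity map overlaid. Then film a wet, cell-free insert with identical settings. If it also scores near 10 Hz, you have confirmed an artefact and can use it to reset the threshold and reanalyse every group, checking that vehicle cilia still register. A quiet blank does not rule out debris.

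Judge survival from the sections, ideally with resazurin and LDH on the filmed inserts. If the tissue was destroyed, report the top dose as epithelial loss and leave it out of both the frequency and active area fits, however plausible the videos look, or you could understate toxicity. If the half-dose tissue survived, keep its 3% as real ciliary impairment, but use its frequency only if activity exceeds the blank and you can see beating.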